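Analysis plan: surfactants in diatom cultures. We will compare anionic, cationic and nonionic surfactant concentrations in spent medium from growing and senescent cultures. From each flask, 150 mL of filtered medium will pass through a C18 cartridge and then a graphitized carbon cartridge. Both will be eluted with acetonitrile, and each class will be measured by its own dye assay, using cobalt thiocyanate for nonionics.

Each eluate will be dried, redissolved in water and assayed on its own for all three classes. C18 mainly recovers anionics and carbon mainly recovers cationics, with nonionics on both. Pooling would reunite classes that interfere: anionics can hide most of the cationic signal, and cationics inflate nonionic readings. A change in one class could then resemble a change in another.

Only after all six assays will we calculate each class as (C₁V₁ + C₂V₂)/150 mL, where C is an extract's blank-corrected concentration and V is its redissolved volume in mL.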